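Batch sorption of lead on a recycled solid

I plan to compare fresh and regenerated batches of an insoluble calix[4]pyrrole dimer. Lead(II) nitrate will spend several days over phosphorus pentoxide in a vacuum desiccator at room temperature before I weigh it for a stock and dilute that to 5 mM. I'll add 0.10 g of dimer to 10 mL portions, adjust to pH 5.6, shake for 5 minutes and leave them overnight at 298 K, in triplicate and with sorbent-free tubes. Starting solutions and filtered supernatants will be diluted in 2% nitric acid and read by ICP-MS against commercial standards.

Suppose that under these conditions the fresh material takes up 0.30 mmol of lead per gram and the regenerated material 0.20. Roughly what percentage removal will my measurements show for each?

Each 10 mL portion of 5 mM solution contains 0.050 mmol of lead. At 0.30 mmol per gram, 0.10 g of fresh dimer takes up 0.030 mmol, leaving 2.0 mM in solution. The same mass of regenerated dimer takes up 0.020 mmol, leaving 3.0 mM.

Because you measure loss from solution, any lead that precipitated would be counted as sorbed. To shift removal by even five percentage points, though, 0.25 mM would have to drop out. At pH 5.6, lead in dilute nitrate remains dissolved, with hydroxide precipitation becoming important only at higher pH. Dissolved carbon dioxide from air supplies roughly 0.01 to 0.02 mM of inorganic carbon, far too little to remove that much as carbonate. Your sorbent-free tubes should therefore read essentially the same as the starting solution.

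Removal is the fall in concentration divided by the measured starting concentration, giving (5.0 − 2.0)/5.0 and (5.0 − 3.0)/5.0. Ordinary dilution and ICP-MS errors of a few percent are small beside that difference. Your measurements will show about 60% removal for the fresh material and about 40% for the regenerated material.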